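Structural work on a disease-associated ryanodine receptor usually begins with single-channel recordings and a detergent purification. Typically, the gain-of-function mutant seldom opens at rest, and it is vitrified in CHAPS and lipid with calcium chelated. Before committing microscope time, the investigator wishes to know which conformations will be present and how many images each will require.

Treat the preparation as a possible agonist. Its bias toward opening can leave wild type closed yet convert most of a sensitized mutant, so resting recordings may predict the wrong dominant state.

Base the forecast on mildly stimulated bilayers, for example with 2 mM ATP at 40 nM free calcium. A mutant that greatly exceeds wild type there may be mainly open on the grid. Always prepare a wild-type control with the same detergent, buffer, support and processing.

Classify pilot data, identifying states by inner helix position and gate radius. Collect at least N/(p × f) micrographs, where N is the required particle number, p the usable yield per micrograph and f the share of the rarest desired state. Mutants may need more. If one state is missing, calcium-free calmodulin may recover it. Compare structures only within a state.

Open fractions should follow the ranking of stimulated activity, but they do not measure opening in living muscle. This guidance rests on very few mutations, and the role of detergent is inferred, so each new system needs its own controls.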